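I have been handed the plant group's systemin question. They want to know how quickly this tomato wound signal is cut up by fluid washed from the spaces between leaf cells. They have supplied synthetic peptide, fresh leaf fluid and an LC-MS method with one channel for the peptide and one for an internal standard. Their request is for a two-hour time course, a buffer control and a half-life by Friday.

What would make that peptide channel fade? Cutting would, but systemin contains methionine, so oxidation would too. I could have close to half the peptide sitting at a heavier mass, still full length, and call it digested. The buffer control cannot rescue me, since the leaf fluid might itself affect oxidation. I don't know that it does, so I need to look in the actual incubations.

I'll take time zero before adding fluid and get full scans of both ends of the series. Then I'll add channels 15.999n/z above the parent, for n extra oxygens at charge z, checking at least one and two oxygens. Sulfoxides will probably elute early and need separate integration.

For each quenched aliquot, I'll total the unmodified and oxidized areas over fixed charge states, divide by the standard, and express that relative to time zero. Drift that tracks oxidation means calibrating responses with an oxidized standard. I'll quote a half-life only if the total drops and fragments appear. The oxidized share gets its own column, because it may signal less well.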